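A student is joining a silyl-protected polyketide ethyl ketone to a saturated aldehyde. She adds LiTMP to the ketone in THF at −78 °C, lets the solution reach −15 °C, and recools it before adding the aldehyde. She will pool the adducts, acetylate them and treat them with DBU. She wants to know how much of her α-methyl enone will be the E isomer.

**Will DBU deliver almost pure E?**

Probably not. Although E is more stable, enolizing such ketones above −30 °C can leave about a quarter Z after elimination.

**Why might recooling fail to help?**

Warming may change the enolate, producing aldol diastereomers that eliminate with different selectivities. This explanation is unproven, but neither recooling nor extra DBU is a dependable repair.

**What should she change?**

She should enolize at −78 °C for 30 minutes, warm only to −50 °C internally for 20 minutes, and return to −78 °C before adding the aldehyde.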